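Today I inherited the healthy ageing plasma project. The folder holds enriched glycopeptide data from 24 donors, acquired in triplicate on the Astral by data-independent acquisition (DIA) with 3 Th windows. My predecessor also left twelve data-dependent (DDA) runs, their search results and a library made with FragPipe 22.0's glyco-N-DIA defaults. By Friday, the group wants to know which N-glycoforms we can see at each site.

I cannot treat that library as everything the DDA search found. Only UniMod-listed glycans survive this version's default export, which may leave me little more than half the identifications. Feeding it more runs or candidate glycans would leave the barrier in place. I will size the gap by dividing exported by identified unique peptide-glycan pairs, composition by composition.

For Friday, I need to read the DIA spectra themselves. Could I just call them DDA in MSFragger? That would return almost nothing. DIA-Umpire would help, but I would expect a mere quarter of what Byonic finds when it works out precursor mass and charge from MS1.

So I will use Byonic, with two precursors per scan and 10 ppm precursor and 20 ppm fragment limits. I will cut each run at a 1% false discovery rate and retain hits that recur within triplicates.

The evidence for these yields is slim, so I will check overlap with the library results, which may contain hits Byonic misses. Peptide confidence does not establish the glycan, so my headline assignments get a manual look at Y ions and monoisotopic peaks.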